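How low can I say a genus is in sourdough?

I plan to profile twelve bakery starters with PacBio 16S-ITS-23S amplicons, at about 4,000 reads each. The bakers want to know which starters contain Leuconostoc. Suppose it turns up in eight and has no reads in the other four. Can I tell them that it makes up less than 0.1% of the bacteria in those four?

Best answer: Your 0.1% rests on read depth alone. Long 16S-ITS-23S profiling can return zero reads for an abundant genus while detecting it in other samples, so eight positives don't validate four negatives. Evidence for this is thin and results differ between labs, so test your setup. Run a mock community of known composition, including Leuconostoc, through everything in duplicate. If every member appears near its expected level twice, your limit is reasonable for those strains. Otherwise, tell the bakers "not detected by this workflow", with no percentage until an independent assay supports one.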